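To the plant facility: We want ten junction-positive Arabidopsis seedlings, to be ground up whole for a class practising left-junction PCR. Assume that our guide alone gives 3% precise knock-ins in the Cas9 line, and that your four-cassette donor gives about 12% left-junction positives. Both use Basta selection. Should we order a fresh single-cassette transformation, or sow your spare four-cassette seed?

Reply: Off-target mutations are the usual worry with several guides, but these seedlings will never be bred or phenotyped.

A subtler issue is that driving a successful step harder can worsen its product, much as a cryogenic mill at full speed can leave root powder coarser. Where one guide works well, extra cassettes can cost most of the precise alleles while sparing junction positives. Experience varies among labs, so people making lines should start with one cassette and check alternatives by full-length PCR.

Our seed may well suffer that loss, but your class needs only a left junction, and an imperfect insertion carrying it gives the same band. A fresh transformation would add months for no benefit. Sow the spare seed, screen about 130 transformants with the class primers, and keep ten positive extracts.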